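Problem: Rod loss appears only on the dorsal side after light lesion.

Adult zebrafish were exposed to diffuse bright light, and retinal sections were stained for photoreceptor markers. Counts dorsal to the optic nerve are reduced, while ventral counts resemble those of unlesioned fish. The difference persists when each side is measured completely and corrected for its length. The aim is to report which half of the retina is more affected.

Likely cause: The two sides meet at the optic nerve head, which lies inside the ventral half. Everything between the nerve and the true center is being scored as dorsal, and the narrow band of rod and red/green cone damage can fall largely there. Correcting for length leaves that tissue in the wrong category.

Remedy: Draw a line along the full retinal curve, starting at the ventral margin, and split it at half its length. Mark lesion edges for each subtype. Because rod loss fades gradually, apply a fixed cutoff, such as rhodopsin at or below half the signal at the same position in controls. Divide the lesioned length within each half by that half's length, and compare the halves fish by fish. The rod asymmetry may reverse, while UV and blue cone lesions may still extend farther dorsally.

Check: Plot the edges, nerve and midpoint together to see how much damage changed sides. Move the midpoint both ways by your tracing error. If the larger side switches, report the asymmetry as unresolved.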